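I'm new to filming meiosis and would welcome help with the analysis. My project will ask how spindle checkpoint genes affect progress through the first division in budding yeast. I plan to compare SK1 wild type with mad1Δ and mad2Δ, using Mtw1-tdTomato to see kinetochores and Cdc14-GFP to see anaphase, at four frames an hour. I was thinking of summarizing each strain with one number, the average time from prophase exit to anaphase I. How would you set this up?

I would replace that single number with two intervals, and change how you call anaphase in the mutants.

In this background, mad1Δ and mad2Δ spend longer than wild type between prophase exit and the splitting of the kinetochore cluster. Cdc14, however, leaves their nucleoli early, often before the split. Your average would come out shorter, you would miss the delay, and many cells would be called anaphase before showing your sign of metaphase.

Here is how I would work.

1. Add a mad3Δ strain. It lacks the checkpoint but reaches splitting without delay and releases Cdc14 afterward, so it separates checkpoint loss from the additional role of Mad1 and Mad2.

2. Note three times per cell: when kinetochores recluster at prophase exit, when they split, and when Cdc14 is released. Search the whole movie for release, including the frames before the split.

3. Make reclustering to splitting your first interval, and compare it across genotypes.

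4. Subtract splitting time from release time and show every cell on a plot. Points below zero are reversals, so keep them.

5. Make matching strains with Mtw1-tdTomato and Rec8-GFP. Bulk disappearance of this cohesin subunit marks anaphase I onset in mad2Δ, but still needs validating in mad1Δ. Check in wild type and each mutant that it follows the split and lines up with kinetochores heading to the poles.

6. Make splitting to anaphase onset your second interval, which is metaphase I.

When you write this up, describe the delay without assigning a cause. Escaped Cdc14 might undo phosphorylations needed to reach metaphase, but that is unproven, and a biorientation defect could instead make splitting a late sign of metaphase.

For the anaphase call, keep Cdc14 release in wild type and mad3Δ, use bulk Rec8 loss in mad2Δ, and extend it to mad1Δ as soon as that strain clears the check.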